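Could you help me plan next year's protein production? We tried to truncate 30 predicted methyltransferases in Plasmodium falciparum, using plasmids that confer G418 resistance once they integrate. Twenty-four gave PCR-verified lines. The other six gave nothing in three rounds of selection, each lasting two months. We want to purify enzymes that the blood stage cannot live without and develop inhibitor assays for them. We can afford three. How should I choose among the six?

Hold the purification budget until you know which of the six the parasite needs. A poor construct or an awkward locus also gives no integrants, and it does so in every round.

1. Work out the background. Allow for roughly one dispensable gene in six failing, which is about five of your 30. All six failures could therefore be technical. That rate rests on thin evidence, so check it against your own attempts on genes known to be dispensable.

2. Estimate your odds. If essential genes always fail, P(essential | failure) = p / [p + (1 − p)f], where p is the essential fraction and f is the failure rate for dispensable genes. With f at one in six, the odds are about 80% if p is 0.4, but only about 25% if overlapping functions bring p down to 0.05.

3. Record all six as "Undetermined (no integrants recovered)".

4. Search for verified knockouts, and drop any candidate that has a viable one. Keep transposon predictions and knockdown phenotypes separate, as both can make a dispensable gene look necessary.

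5. Spend your effort on conditional tests of the rest. Excise each catalytic region with DiCre, confirm excision by PCR and protein loss where detectable, and follow growth against mock-treated cultures for about four cycles.

6. Call a gene "Essential" only if verified inactivation stops proliferation, ideally in independent clones. If the parasites keep multiplying, write "Dispensable in vitro", state the evidence and report any slowing separately. Anything untested stays undetermined and off the essential list.

Then rank the confirmed essential enzymes by ease of expression and assay. You may have fewer than three, or none. The rejected enzymes could still matter in other life stages or when a relative is also lost, since these tests cover only asexual growth in your medium.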